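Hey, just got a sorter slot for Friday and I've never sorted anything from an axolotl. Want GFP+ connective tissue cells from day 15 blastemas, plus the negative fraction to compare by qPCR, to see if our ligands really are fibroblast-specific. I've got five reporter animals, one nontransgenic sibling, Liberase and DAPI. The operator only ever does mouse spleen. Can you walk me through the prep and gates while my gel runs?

The main thing is to tell the operator these cells are much bigger and more fragile than splenocytes. Ask for a 100 µm nozzle at about 20 psi (130 µm if they clog), lower scatter voltages and a slow flow rate.

Collect the blastemas with minimal stump, save a little blood for RNA, and take tissue from the sibling too. Keep the epidermis in, since it could be making your ligands. Mince finely and digest in about 1 mL of Liberase in 0.7x PBS, starting around 0.26 Wünsch units/mL if yours is TM. Give it 30 to 45 minutes at room temperature, pipetting gently every ten. Dilute with cold 0.7x PBS containing 1% BSA, filter at 70 µm, spin at 300 g for five minutes and resuspend in 300 µL on ice. Add DAPI at about 0.5 µg/mL just before sorting, leaving some sibling cells unstained.

Gate generously on scatter, then on singlets, then on DAPI-negative cells. Set the GFP boundary with the sibling, plotting GFP against PE so autofluorescent cells fall on the diagonal. Leave a gap between positive and negative gates and use purity mode. Sort a little into buffer to check purity, then collect straight into TRIzol LS, keeping three volumes per volume of sample. Aim for 5,000 to 10,000 cells per fraction, and save some unsorted suspension.

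Keep animals separate for paired comparisons. If the first yields too few cells, pool the rest in twos. Lots of tissue on the filter means you need finer mincing or longer digestion, while lots of DAPI-positive cells means gentler handling. If you can spare any tissue, rehearse the digest before Friday.

For qPCR, include Prrx1, a keratin, Ptprc, a globin and two reference genes. Strong Prrx1 in the negatives suggests unlabeled connective tissue, especially with a Cre line. Globin tracks red cells, which are nucleated, can land in your negative fraction and may express ligands such as TGFβ1 and BMP2. That's uncertain in axolotl, so run your ligands on the saved blood, and test purified red cells if it's positive. Even a clean result shows enrichment rather than specificity, since a rare expressing population gets diluted in the negative fraction, so follow up the best ligands with in situs.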